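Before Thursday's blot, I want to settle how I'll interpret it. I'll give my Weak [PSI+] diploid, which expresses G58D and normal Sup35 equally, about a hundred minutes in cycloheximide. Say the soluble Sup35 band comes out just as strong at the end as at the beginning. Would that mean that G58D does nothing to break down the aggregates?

No, because holding steady may be the effect. In wild-type Weak cells, soluble Sup35 falls during the chase, probably through continued capture by aggregates, and G58D at 1:1 removes that fall. Waiting for a rise would miss it.

I need to chase the matched wild type too, calculate R = soluble after / soluble before, and judge the mutant against that R instead of 1. I'll also add a chase with guanidine to inhibit Hsp104. If the mutant's R beats wild type and guanidine lowers it, I'll record indirect evidence of enhanced disassembly.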